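A hasty reader would take every glowing neuron in a G42 reporter mouse to be fast-spiking. That reputation comes from neocortex. In piriform cortex, an olfactory region, the line labels slower cells that need much less current to fire.

Likewise, someone using "genus-specific" primers for the diatom Pseudo-nitzschia might count every product as a member. In Arctic samples, another genus yields a product of plausible size, adding a false species. Both tools were called specific before all the populations they could mark had been examined.

Exercise.

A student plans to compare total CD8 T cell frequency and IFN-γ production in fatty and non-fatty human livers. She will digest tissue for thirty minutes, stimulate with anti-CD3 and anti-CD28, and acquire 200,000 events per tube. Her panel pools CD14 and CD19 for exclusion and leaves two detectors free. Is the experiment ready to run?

Solution. Her exclusion assumes that a marker keeps its meaning in a new location, where other cells may share it. CD14 corresponds to the reporter or primers, and monocytes to their intended targets. The unexpected population consists of liver CD8 T cells that apparently obtain CD14 from myeloid cells and are particularly good at making cytokines.

The ecologist gains a false species, but this student loses real T cells. Both readouts could fall, and unequal losses could create or conceal a disease effect. Losses of around 8% are plausible, with some donors approaching half, although laboratories disagree and she must measure her own.

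She should move CD14 to a free detector with little spillover spread and block Fc receptors. After gating lymphocytes, strict singlets and live CD45-positive, CD19-negative, CD3-positive CD8-positive cells, she should set the CD14 boundary with a fluorescence-minus-one control. She should measure the positive fraction before stimulation, since culture can raise it, and report the total and both subsets for every donor.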